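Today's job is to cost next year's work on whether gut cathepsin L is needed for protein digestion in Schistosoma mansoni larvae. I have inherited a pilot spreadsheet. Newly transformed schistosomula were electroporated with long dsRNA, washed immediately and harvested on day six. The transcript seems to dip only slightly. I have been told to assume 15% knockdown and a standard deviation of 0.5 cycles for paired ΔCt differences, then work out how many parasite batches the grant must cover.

The budget depends most on that 15%, and I doubt we have to accept it. It is about the best I could expect for a gut gene when dsRNA is removed after the pulse. These larvae respond chiefly to continuous soaking, probably through early ingestion, and that should give 75% or better.

Knockdown k shifts the signal by d = −log2(1 − k) cycles. For 80% power at two-sided 5% significance, I need about 8(s/d)² + 2 batches, where s is our 0.5. At 15%, d is 0.23 and I need nearly forty. At 75%, d is 2 and three or four will do. Even forty would tell us little about digestion if most of the enzyme remained.

I will first cost a new pilot with no pulse and six days in 30 µg/ml dsRNA, in Basch Medium 169 containing 5% serum. Experience varies between labs, so I will check it against our old treatment, with irrelevant-dsRNA controls for each. I will also measure protease activity and digestion, whose own effect sizes and scatter will set the final budget.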